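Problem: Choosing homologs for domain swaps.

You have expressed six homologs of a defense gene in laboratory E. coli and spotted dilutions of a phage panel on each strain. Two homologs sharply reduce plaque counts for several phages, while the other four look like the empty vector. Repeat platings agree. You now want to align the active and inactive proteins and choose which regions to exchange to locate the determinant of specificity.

The usual approach is to sort homologs by plating efficiency, but this can put working proteins in the inactive group. Plaques may still form when each infection yields fewer progeny, and repeat platings share that bias. Your swaps could then target differences unrelated to specificity.

Before designing them, measure liquid replication for every homolog and phage pair.

1. Bring defense and empty-vector strains to equal exponential density with identical induction, checking that they grow equally fast.
2. Add 0.001 to 0.01 phage per cell, and put the same dose in cell-free medium to measure input.
3. Shake for about three hours, sampling after the control amplifies at least a hundredfold but before it plateaus.
4. Remove cells and titer everything on one permissive, defense-free strain.
5. Calculate R = final titer / input titer and log protection = log10(control R / defense R), using at least three biological replicates.

Regroup the homologs within each phage, consulting both assays. A reproducibly reduced yield counts as activity in liquid even with normal plaques. Choose swap partners whose differences survive this check.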